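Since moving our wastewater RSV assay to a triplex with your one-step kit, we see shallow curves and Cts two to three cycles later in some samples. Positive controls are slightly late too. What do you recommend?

The likeliest cause is competition within the triplex, since your positive controls have slipped too. An abundant target, such as PMMoV or a process control, can use up reagents and flatten the RSV curve. I would first cut that target's primers to 100 to 150 nM each, keep the RSV primers at 400 to 500 nM and the probes near 200 nM, and lower any control spike to a Ct of about 28 to 30.

The next possibility is primer interaction or a cycling compromise. Check all oligos for cross-dimers, try an annealing gradient from 56 to 62 °C, and allow 60 seconds for annealing and extension. Wastewater inhibitors may also be adding to the delay in some samples, because a triplex has less capacity to spare. For those, use half the template volume or an inhibitor removal column.

One plate should separate these causes. Run about 100 copies of RSV RNA in singleplex, in the triplex alone, and in the triplex with the other targets at their highest usual levels. Add two or three affected extracts in both formats, neat and diluted 1:5, spiking them first if RSV is scarce. A delay that appears only with the other templates means competition, while a delay with the extra oligos alone points to interaction, which duplex reactions will trace. If dilution costs clearly less than the expected 2.3 cycles, you have inhibition. If the singleplex control is also late, check the cycling program and try fresh control RNA and reagents.

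Check the raw fluorescence too, especially if you changed the RSV dye, since a dimmer reporter or an incorrect baseline can mimic this problem.

Aim for 90 to 110% efficiency and Cts within about one cycle of singleplex, then recheck your detection limit. If you cannot get there, run the abundant target separately and keep the other two as a duplex. Please retest any weak or negative samples from the affected runs in singleplex.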